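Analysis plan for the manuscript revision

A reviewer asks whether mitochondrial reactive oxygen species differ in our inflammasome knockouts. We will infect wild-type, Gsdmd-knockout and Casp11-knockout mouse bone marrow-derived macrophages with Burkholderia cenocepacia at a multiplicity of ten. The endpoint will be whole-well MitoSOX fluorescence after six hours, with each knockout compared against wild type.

**Design.** Genotype will be crossed with infection and with glycine treatment. Treated wells will contain 5 mM glycine from one hour before infection onward.

**Rationale.** Wild-type macrophages undergo more lysis than either knockout. Without protection, their fluorescence resembles that of Gsdmd knockouts, whereas both knockouts fall below wild type when glycine evens out lysis. Standard medium alone could thus lead the reviewer to an unsupported conclusion of gasdermin D independence.

**Lysis control.** We will verify that glycine gives comparable six-hour lactate dehydrogenase release across genotypes, calculated as 100 × (sample − uninfected)/(fully lysed − uninfected).

**Statistics.** Fluorescence will be normalized to untreated cells and analyzed by two-way ANOVA, with genotype and treatment group as factors. Comparisons of each knockout with wild type will receive Holm's adjustment.

**Reporting.** Since glycine may itself contribute to a gap, any difference confined to treated wells will be described as occurring under glycine. The response will show MitoSOX and enzyme release for all three genotypes, both with and without treatment.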